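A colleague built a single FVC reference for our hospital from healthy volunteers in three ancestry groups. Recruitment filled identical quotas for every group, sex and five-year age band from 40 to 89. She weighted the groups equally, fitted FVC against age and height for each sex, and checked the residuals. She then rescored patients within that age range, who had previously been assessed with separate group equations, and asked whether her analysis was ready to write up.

Pooling with constant group weights can distort an age curve when the group mix changes with age. That is the suspected reason GLI 2023 predicted FVC overtakes even the GLI 2012 European value after about 78 in women and 91 in men, lowering percent predicted there. Her quotas, however, give each group one third of the weight in every age band, so there is no changing mix to absorb. Her ordinary analysis is appropriate. She should report 100 × measured FVC / predicted FVC and proceed with the write-up.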